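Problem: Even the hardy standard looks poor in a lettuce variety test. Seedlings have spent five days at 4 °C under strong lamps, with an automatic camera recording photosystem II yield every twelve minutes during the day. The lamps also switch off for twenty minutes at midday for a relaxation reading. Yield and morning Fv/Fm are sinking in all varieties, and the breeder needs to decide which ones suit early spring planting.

Five saturating pulses an hour is a heavy schedule for chilled leaves. Although they contribute little light, pulses at intervals under an hour can inhibit cold Arabidopsis, and long daytime dark breaks may add stress. Before rejecting any variety, restart with fresh seedlings, hourly readings and dark breaks of about two minutes. These limits are tentative and may differ in lettuce, so shield a matched group from the daytime pulses while giving it equal cold and light. Compare predawn Fv/Fm daily, and widen the interval if the hourly group does worse.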